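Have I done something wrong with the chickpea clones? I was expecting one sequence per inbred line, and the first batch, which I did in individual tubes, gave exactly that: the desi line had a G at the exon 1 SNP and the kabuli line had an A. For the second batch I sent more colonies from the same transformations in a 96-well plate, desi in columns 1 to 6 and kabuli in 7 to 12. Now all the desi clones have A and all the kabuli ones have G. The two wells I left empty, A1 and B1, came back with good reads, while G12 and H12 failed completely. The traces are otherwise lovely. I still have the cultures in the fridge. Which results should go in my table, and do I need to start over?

Your clones are almost certainly fine, and you don't need to start over. The plate appears to have been rotated by 180 degrees. That exchanges A1 with H12 and B1 with G12, exactly explaining why your empty wells gave reads and those two failed. It also swaps the desi and kabuli halves.

The table should show G for desi and A for kabuli, as your individual tubes did. You can recover the second batch by reversing both coordinates: rows A to H become H to A, and columns 1 to 12 become 12 to 1. For example, the read labelled C4 belongs to your clone in F9. Keep the original files unchanged and record the correction alongside them.

Before including those clones or using them downstream, regrow two per line from the fridge and send them in individual tubes. Choose clones with a distinguishing feature, such as a unique PCR error, if you have any, since that confirms the exact well assignment. Ask the facility to check its loading orientation too. If the cultures are also in a plate, check its labelling, as the rotation could have happened before submission.

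Make glycerol stocks of the keepers while they are growing. For future plates, mark the A1 corner and keep leaving asymmetric blanks, because they are what made this traceable.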